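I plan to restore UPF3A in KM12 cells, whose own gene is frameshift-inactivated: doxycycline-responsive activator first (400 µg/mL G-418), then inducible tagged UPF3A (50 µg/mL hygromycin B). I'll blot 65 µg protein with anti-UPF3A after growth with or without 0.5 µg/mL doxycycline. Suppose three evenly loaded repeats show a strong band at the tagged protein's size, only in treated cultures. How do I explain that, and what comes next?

In a Tet-On system, the activator binds the inducible promoter only when doxycycline is present. G-418 selects cells carrying the activator, and hygromycin selects those that also carry the UPF3A construct. Cells with both should make little or no tagged protein until treated, while the frameshifted native gene cannot supply full-length UPF3A.

Could doxycycline produce the band without the transgene? It would have to restore the native reading frame efficiently, or strongly induce an unrelated protein that both binds the antibody and runs at the tagged protein's size. Doxycycline at 0.5 µg/mL is an ordinary induction dose with no plausible means of doing the first, and the second requires several coincidences. Neither is a serious rival to the construct doing what it was built to do.

The result therefore means that the cells express tagged UPF3A in response to doxycycline. Three evenly loaded repeats make that reproducible, and the empty untreated lanes show that any leaky expression is below detection in 65 µg of protein.

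Next, expand and freeze early-passage stocks, keeping working cultures under maintenance selection. Run a dose series, for example 0 to 1 µg/mL, and a time course from about 6 to 96 hours, then choose the lowest dose and shortest exposure giving steady expression. Including a colorectal line with intact UPF3A on the blot will show which dose comes closest to a normal level. If the cells are a pool, staining for the tag will show what fraction respond and whether cloning is worthwhile.

With those conditions set, move on to what restored UPF3A does by comparing nonsense-mediated decay targets, growth or protein profiles with and without induction. Include activator-only cells with doxycycline in those functional experiments, where the drug's effects on metabolism can matter.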